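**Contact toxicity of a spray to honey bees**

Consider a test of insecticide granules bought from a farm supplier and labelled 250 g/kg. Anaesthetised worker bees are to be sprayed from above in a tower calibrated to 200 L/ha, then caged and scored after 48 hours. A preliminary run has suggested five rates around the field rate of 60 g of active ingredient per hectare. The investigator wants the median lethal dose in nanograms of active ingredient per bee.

Every dose depends on what the granules actually contain. Weighing by the label seems sufficient, but discrepancies of around a tenth are unsurprising, and a quarter or more is possible in either direction. Such an error shifts the whole curve, and neither balance nor tower calibration exposes it. Weak granules understate toxicity, and strong ones overstate it. Evidence on the size of these discrepancies is limited, so measure your own pack instead of borrowing a correction.

1. Before dosing, analyse three representative portions, even from a new pack, by validated liquid or gas chromatography against a certified standard. Check recovery and agreement, and repeat anything surprising.

2. Calculate product mass (g) as 1000 × R × V ÷ (D × C), where R is the rate (g/ha), V the volume (L), D the deposit (L/ha) and C the measured content (g/kg). If these granules held 200 g/kg, a 0.5 L batch at the field rate would need 0.75 g instead of 0.60 g.

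3. Sample each stirred solution at loading and analyse it. A mismatch points to settling, degradation, or an error in preparation or analysis.

4. Promptly weigh sprayed discs before, during and after each series, taking 1 µL/cm² as 100 L/ha.

5. Multiply measured concentration (g/L) by measured deposit (L/ha) to obtain the delivered rate, and confirm that the series reaches 60 g/ha.

6. Estimate ng/bee as 10 × delivered rate × 1.05 cm², and fit mortality to these doses. That area is an average for anaesthetised workers sprayed from one side and can vary by roughly half between products. For a product-specific dose, measure residues in extra bees frozen immediately after spraying.

If analysis is delayed, freeze aliquots with spiked stability controls and correct the rates later. If it is unavailable, request the lot's certificate of analysis, call the rates nominal and add a higher one.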